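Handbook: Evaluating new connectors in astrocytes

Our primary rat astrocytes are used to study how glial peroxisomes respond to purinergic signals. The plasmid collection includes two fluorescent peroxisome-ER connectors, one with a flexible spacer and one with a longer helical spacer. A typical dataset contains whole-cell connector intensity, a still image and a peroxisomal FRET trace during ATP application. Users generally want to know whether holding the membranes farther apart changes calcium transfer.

1. Prepare six groups by pairing each connector and a non-bridging control with either ACBD5 or control knockdown. Connectors that both boost uptake alongside native contacts may differ in restoring it without them.
2. Blot for ACBD5 and track peroxisomes before adding ATP. Detached organelles should move faster, but stimulation can slow them.
3. Score each cell for connector targeting and peroxisome-to-nucleus distance. A new spacer can change both, so a poorly delivered connector can pass for an unfavourable gap.
4. Select cells by overlapping intensity on peroxisomes, because whole-cell intensity counts protein that bridges nothing.
5. Tabulate starting ratio, maximum and their difference, also using a cytosolic sensor. This exposes lowered baselines and cell-wide changes.
6. Test whether knockdown changes the connector effect, using an interaction term and independent cultures. Recheck among similarly positioned peroxisomes, since ER behaviour may vary by region.
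7. Reserve conclusions about distance for gaps measured by electron microscopy, with comparable targeting, position, contact extent and cytosolic signals. Support comes from limited HeLa work, so estimate astrocyte effects in a trial run.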